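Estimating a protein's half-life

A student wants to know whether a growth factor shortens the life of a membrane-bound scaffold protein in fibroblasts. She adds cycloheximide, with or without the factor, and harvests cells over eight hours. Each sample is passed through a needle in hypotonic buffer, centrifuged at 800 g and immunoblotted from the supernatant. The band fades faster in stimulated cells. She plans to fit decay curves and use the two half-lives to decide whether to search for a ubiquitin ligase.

A decay fit assumes that protein missing from the band is gone from the cell. Here it may instead be in the pellet, because low-speed centrifugation without detergent removes some membranes and cytoskeleton. The band reflects total × (1 − p), where p is the share that sediments. If stimulation progressively raises p, a stable protein can appear to pass through an entire half-life. A soluble loading control gives no warning.

The student should therefore boil matched cells directly in SDS buffer at every time point and blot them uncleared. These totals are the values to fit. For first-order decay, the slope of ln(total) against time is −k, and the half-life is ln(2)/k.

To explain her earlier curves, she should retain the pellets from early and late harvests, restore each to its supernatant's volume, and blot equal volumes. The pellet and supernatant signals give p = P/(P + S), and their sum should approximate the unspun input.

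A ligase search is warranted only if stimulation accelerates the decline in the total.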